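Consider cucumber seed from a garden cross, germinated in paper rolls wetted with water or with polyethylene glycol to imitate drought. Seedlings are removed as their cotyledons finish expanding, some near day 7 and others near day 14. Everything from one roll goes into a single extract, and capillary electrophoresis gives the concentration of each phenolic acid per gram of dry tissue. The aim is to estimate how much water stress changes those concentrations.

Seedlings that reach one visible stage a week apart need not share a composition or a response to stress. Give the early group concentration E and the late group concentration L. Amounts add during extraction, so if late seedlings supply a fraction w of the dry mass, the instrument reads

C = (1 − w)E + wL.

Let stress change these quantities by ΔE, ΔL and Δw. Subtracting the control gives

ΔC = (1 − w)ΔE + wΔL + Δw(L′ − E′),

where primes mark stressed values. The first two terms average responses that may cancel. The third comes from the altered mixture. Suppose L = 3E and stress merely moves w from 0.25 to 0.50. Then C rises from 1.5E to 2E, although neither group has changed.

One reading cannot distinguish these terms, so E, L and w must be measured. Collect into two predefined time windows, then freeze-dry, weigh and extract each separately. Fit stress, group and their interaction, with roll as a random effect, and report ΔE, ΔL and the mass shares.

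The algebra is exact, but evidence for large gaps is narrow, so measure the gap in your cucumber.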